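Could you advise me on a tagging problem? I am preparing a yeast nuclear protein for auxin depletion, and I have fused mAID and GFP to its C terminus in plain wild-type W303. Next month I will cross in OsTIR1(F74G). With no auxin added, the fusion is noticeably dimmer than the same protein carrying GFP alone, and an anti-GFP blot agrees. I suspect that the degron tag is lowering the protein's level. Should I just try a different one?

Yes, change the tag. Low levels before treatment can come from too much receptor, particularly when the very strong TDH3 promoter drives it. Your cells have no receptor yet, so that cannot be happening here, and the tag is the sensible suspect. Rebuild the fusion with mIAA7, or with AID* as a second choice, since both tend to disturb levels less than mAID does. Compare each with your GFP-only strain after subtracting untagged background, and keep the closest match. Then do the cross as planned, using an ADH1-driven receptor.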